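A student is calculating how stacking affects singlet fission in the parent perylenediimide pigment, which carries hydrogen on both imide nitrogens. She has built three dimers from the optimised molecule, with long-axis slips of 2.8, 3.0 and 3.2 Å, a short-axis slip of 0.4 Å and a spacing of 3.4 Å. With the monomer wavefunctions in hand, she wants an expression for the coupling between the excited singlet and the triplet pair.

Coupling arises between overlapping singlet and triplet-pair states, i and f, each including charge-transfer mixing. Symmetric orthogonalisation subtracts overlap S times mean energy from the Hamiltonian element H and rescales it, giving

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

These elements depend on the atoms present, so replacing side chains with hydrogen can distort V when those chains lie over the neighbour's π core. Her pigment has no side chains, and her dimers already contain every atom. She should apply the formula to them as built and compare the couplings directly.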